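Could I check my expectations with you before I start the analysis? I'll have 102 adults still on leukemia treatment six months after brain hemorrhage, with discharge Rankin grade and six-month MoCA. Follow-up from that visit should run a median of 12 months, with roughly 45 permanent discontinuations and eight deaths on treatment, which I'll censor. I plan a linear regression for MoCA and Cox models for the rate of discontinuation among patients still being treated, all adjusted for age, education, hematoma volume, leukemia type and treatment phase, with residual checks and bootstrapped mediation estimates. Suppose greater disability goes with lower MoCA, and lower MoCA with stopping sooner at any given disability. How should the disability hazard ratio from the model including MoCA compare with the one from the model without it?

A Cox model compares discontinuation rates among patients still alive and on treatment, and adding MoCA makes that a comparison at equal cognition. Could censoring deaths distort this? It would overstate the cumulative probability of stopping, but you want the cause-specific rate, for which removing patients at death is correct. Eight deaths against 45 discontinuations also leave little room for selection effects.

Since greater disability goes with lower MoCA, and lower MoCA with earlier stopping, the model without MoCA credits that pathway to disability. Including MoCA should therefore give a smaller disability hazard ratio, moving toward 1 and staying above it if disability also acts through other routes.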